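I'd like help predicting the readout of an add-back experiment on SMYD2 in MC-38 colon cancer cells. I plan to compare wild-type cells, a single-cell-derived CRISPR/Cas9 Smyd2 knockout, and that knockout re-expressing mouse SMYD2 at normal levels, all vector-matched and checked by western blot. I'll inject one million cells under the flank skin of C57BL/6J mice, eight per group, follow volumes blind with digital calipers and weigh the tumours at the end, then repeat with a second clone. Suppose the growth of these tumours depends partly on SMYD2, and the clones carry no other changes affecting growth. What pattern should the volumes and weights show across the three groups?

The final weight starts with a million injected cells, so it helps to follow them through. Some leak from the needle track and many die before establishing, but losses from handling should be similar across groups. Any extra loss caused by lacking SMYD2 is part of the phenotype.

The survivors then grow under the skin, which differs from the colon in stroma, blood supply and immune surroundings. That could change the size of the SMYD2 effect in another setting. However, all three groups share the site, and your premise is that these flank tumours depend partly on SMYD2. The site therefore limits extrapolation to the colon without altering this prediction.

As the tumours expand, the add-back cells could silence their transgene, or the mice could react to Cas9 or a selection marker. Matching the vectors balances the foreign proteins, and mouse SMYD2 is a self protein. Silencing would need to be early and widespread to erase the rescue, and cells retaining SMYD2 should have the growth advantage. A blot of the harvested tumours would help if rescue fell short, remembering that host cells contribute some SMYD2 even to knockout tumours.

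Finally, calipers include skin, and both measurements include stroma, fluid and necrotic tissue. Skin matters most for tiny nodules, and these contributions are unlikely to reverse a real growth difference once the tumours are established.

You should see wild-type and add-back tumours growing at similar rates, with knockout tumours still forming but growing more slowly. The volume curves should start close together and separate over time. Weights taken on the same day should follow the same order, with wild type roughly equal to add-back and both above knockout. The second clone should repeat that pattern, although the size of the deficit cannot be predicted from partial dependence alone.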